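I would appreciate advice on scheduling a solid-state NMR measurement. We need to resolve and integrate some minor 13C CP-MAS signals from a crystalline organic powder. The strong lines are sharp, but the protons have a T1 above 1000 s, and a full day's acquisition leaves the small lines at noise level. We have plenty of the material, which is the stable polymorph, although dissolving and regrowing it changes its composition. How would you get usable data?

I would change the relaxation time before booking more days. A tenfold improvement by averaging would take a hundred days, whereas taking T1 from 1000 s to 1 s offers about thirtyfold in the same day. Hard, solvent-free milling with a paramagnetic salt can achieve that with the crystal form preserved.

You might expect a dry additive to relax only the surfaces, but spin diffusion probably carries its effect inward. Do not dismiss it using T1 ≈ R²/(π²D), where D is the spin-diffusion coefficient. The domain radius R is usually a guess, and a fivefold error in it becomes a twenty-fivefold error in T1.

Begin by taking a powder X-ray pattern and saving an untouched portion. For each gram of sample, weigh out (134.45/M) × 0.016/0.984 grams of anhydrous CuCl2, with M the mean molar mass in g/mol. Run the dry mixture in a ball mill at 30 Hz for 30 minutes.

Take another pattern afterwards. Look for extra reflections or a broad amorphous background and, if this is a solid solution, for movement of the peaks. Should anything differ, start again with milder milling.

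Now determine T1 by saturation recovery. Spread the delays logarithmically around 1 s, from about 0.01 to 30 s, and include several far longer ones in case some powder escaped doping. Sluggish recovery calls for more milling or copper, followed by another look at diffraction and linewidths.

Wait 1.3 times the new T1 between scans and accumulate overnight. Verify any fitted populations by another technique on undoped material, since they can change even when the pattern does not.

Treat these conditions as a first attempt, because their generality is unproven. Your own checks will show whether they suit this solid. Metastable forms, solvates and compounds that amorphize readily or react with copper may be damaged.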